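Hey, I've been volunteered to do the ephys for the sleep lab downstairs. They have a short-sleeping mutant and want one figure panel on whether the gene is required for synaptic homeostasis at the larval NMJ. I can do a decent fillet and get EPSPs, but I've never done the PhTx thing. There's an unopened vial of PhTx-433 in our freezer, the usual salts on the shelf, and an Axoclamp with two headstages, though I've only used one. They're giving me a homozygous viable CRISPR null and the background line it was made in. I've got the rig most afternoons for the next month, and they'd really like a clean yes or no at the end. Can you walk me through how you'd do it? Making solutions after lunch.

Compare null and background, each with and without PhTx, interleaved, using twelve muscles from at least six larvae per group.

- Make HL3 (mM): 70 NaCl, 5 KCl, 10 MgCl2, 10 NaHCO3, 115 sucrose, 5 trehalose, 5 HEPES and 0.4 CaCl2, pH 7.2.
- Freeze aliquots of 2 mM PhTx in water. Dilute to 20 µM in HL3 daily.
- Slit third instars dorsally and incubate for ten minutes, unstretched because stretching disrupts compensation. Finish dissecting and rinse.
- Record a minute of minis and twenty EPSPs from muscle 6 (below -60 mV), recruiting both axons.

Practise on background first: minis should halve and quantal content (EPSP/mini) roughly double. Test the genotype by treatment interaction.

If the null fails, repeat all four groups at 1.5 mM calcium, magnesium unchanged, before declaring the gene required, since even a complete block can vanish at physiological calcium. Large EPSPs sum nonlinearly, so use your second headstage for two-electrode voltage clamp, and reserve two weeks. Failure at both concentrations, with controls compensating, is their yes. If compensation returns, report "required in low calcium" and show both.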